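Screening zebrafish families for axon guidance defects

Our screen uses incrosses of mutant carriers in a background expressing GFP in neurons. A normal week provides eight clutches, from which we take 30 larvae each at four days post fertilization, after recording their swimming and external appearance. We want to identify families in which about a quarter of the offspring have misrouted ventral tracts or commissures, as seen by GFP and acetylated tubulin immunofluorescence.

These tracts lie behind the eyes, jaw and gills. Exposing them by hand after paraformaldehyde would take some twenty hours a week, so we isolate each clutch's brains together.

1. Prepare PBST by adding 1% Triton X-100 to phosphate-buffered saline (PBS). Label one tube per clutch, since individual identities will be lost.
2. Anesthetize the larvae and fix in 2% trichloroacetic acid (TCA) in PBST overnight at 4°C. Everything else depends on this step. TCA does not cross-link proteins, which is probably why the bodies later separate easily.
3. Change the PBST several times to remove the fixative.
4. Rock in 1 mg/mL collagenase in PBS for 10–20 minutes to weaken the tissue around the brain.
5. When larvae begin to break, or at 20 minutes, wash several times in PBST to halt digestion before brains are damaged.
6. Tip them into a Petri dish of PBST and swirl gently to shake the brains loose. Count those recovered, because losing fragile mutant brains would distort the ratio.
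7. Limit nonspecific binding with one hour in PBST containing 5% normal goat serum and 2% bovine serum albumin. Methanol and proteinase K are unnecessary.
8. Incubate overnight at 4°C with anti-GFP and anti-acetylated tubulin, starting at 1:1,000. GFP needs antibody detection after this fixation. Wash, then give secondaries at 1:500 another night at 4°C.
9. Mount in PBS in a well cut through stacked electrical tape, at a depth that lets you turn the brain by nudging the coverslip. Score by fluorescence, because bright-field morphology is poor.

Optimal digestion conditions and recovery rates are not known. Before screening, digest wild-type larvae for 10, 15 and 20 minutes at room temperature, and select a time that gives whole brains with continuous commissures. Check new antibodies against paraformaldehyde-fixed controls, and return to hand dissection for antigens that TCA damages.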